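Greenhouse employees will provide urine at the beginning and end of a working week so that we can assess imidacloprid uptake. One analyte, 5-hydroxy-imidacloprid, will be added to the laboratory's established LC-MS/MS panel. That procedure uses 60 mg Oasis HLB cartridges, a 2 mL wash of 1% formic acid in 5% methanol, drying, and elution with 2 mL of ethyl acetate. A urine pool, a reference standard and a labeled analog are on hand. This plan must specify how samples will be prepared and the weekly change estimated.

An addition to a panel sometimes calls for a different cartridge. When urine is processed this way, HLB recovers bisphenol S, diphenyl phosphate, perfluorooctanoic acid and 4′-hydroxy-3-phenoxybenzoic acid much less efficiently than 30 mg Bond Elut Plexa does. The only addition here is 5-hydroxy-imidacloprid, which HLB recovers in full under these conditions and Plexa largely loses. Ordinary validation on the existing cartridge is therefore appropriate.

1. We will optimize the transitions for the analyte and its analog, establish the retention time, and inspect reagent and urine blanks for background.

2. We will compare a spiked urine extract with an equally concentrated solvent standard. Urine can suppress the signal of a fully extracted compound, so this result will guide the calibration range and control levels.

3. For the validation record, we will spike three pool aliquots before extraction and three after elution but before evaporation, using the analog if the pool contains the metabolite. The first mean area divided by the second, multiplied by 100, will be reported as percent recovery.

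4. We will establish linearity, precision and the quantification limit in urine.

5. Study samples will receive the labeled internal standard and then be loaded, washed, dried and eluted as usual. Eluates will be evaporated and reconstituted according to the established procedure. Both samples from each employee will run in one batch with blanks and controls.

6. Concentrations will be read from the calibration of native-to-labeled area ratios and adjusted for urine dilution. We will summarize the within-person change with a confidence interval and report how many values fall below the quantification limit.

The study will proceed on 60 mg HLB with its wash and eluent unchanged.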